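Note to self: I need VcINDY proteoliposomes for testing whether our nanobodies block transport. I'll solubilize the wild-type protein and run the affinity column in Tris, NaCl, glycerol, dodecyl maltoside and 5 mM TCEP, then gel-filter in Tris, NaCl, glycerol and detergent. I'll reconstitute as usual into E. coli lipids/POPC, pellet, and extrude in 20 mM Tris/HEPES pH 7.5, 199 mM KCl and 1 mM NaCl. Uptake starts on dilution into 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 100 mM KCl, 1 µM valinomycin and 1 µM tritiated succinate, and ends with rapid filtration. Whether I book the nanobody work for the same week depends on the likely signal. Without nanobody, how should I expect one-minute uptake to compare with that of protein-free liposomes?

The counter will register any tritium left on the filter, whether it is inside vesicles, bound to protein or sitting in residual liquid. Succinate is mostly a dianion at pH 7.5, so it should neither cross bare bilayers quickly nor stick much to these negatively charged lipids. Protein-free liposomes should give a low filter background. Binding to VcINDY adds at most one succinate per protomer, and much of that should wash away, whereas transport accumulates label over repeated cycles.

The driving force is favorable. Sodium starts about a hundredfold higher outside, and three ions enter with each succinate, carrying one net positive charge inward. With 199 mM potassium inside and 100 mM outside, valinomycin sets roughly minus 18 mV and prevents opposing charge from building up. The solutions are osmotically matched, so dilution should not burst the vesicles. Succinate at 1 µM will not give the maximum rate, but is ample for tracer detection.

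Inactive protein or leaky vesicles could hide uptake. TCEP would matter if VcINDY depended on a disulfide, but its fold and elevator movement should need none. Nanobodies do contain disulfides, yet gel filtration, reconstitution and pelleting should leave negligible reductant before they arrive. Sodium and glycerol support the protein during purification. Residual dodecyl maltoside could dissipate the gradient, but nothing here suggests that the usual reconstitution would remove it less well. Sodium carried over from purification should be largely removed by pelleting and extrusion in the potassium buffer.

Expect one-minute uptake well above the protein-free value, probably by tenfold or more, and book the nanobody work for the same week. Run one short time course against protein-free liposomes on the new batch first, so that inhibition is measured while uptake is still roughly linear. I am confident of a clear difference, and less sure of the exact ratio, which depends on reconstitution efficiency and how cleanly the filters wash.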